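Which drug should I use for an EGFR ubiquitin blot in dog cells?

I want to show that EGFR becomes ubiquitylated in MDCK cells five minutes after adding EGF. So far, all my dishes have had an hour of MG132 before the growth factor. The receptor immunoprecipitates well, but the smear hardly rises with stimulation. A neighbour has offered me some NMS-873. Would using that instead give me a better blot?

**Best answer:** Try it with neither. Preincubation with a p97 inhibitor can blunt induced ubiquitylation just as MG132 can, probably because ubiquitin gets stranded on other proteins before you stimulate. Swapping drugs may leave you with the same problem.

Run vehicle and pretreated dishes, each with and without EGF, and lyse early in denaturing buffer. Divide the smear by recovered EGFR and scale to resting vehicle cells. If vehicle gives the stronger induction, drop the preincubation. Do make that comparison, because the evidence comes from human UV responses and other labs' experience is mixed.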